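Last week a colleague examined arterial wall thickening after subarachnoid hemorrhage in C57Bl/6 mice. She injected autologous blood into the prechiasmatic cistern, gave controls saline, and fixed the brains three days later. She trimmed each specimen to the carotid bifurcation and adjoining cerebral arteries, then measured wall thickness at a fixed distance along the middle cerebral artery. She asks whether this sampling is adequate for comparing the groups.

Her sampling suits the question. Collection needs to begin at the carotid canal when the target is a tear made by an endovascular filament, which in this strain usually appears to exit near the internal carotid's sharp proximal bend. These mice received their blood by injection, so there is no filament tear to recover. A consistent site on the middle cerebral artery is appropriate. She should proceed with the comparison, checking that perfusion conditions matched, excluding oblique sections, measuring blind to group and treating each mouse as one observation.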